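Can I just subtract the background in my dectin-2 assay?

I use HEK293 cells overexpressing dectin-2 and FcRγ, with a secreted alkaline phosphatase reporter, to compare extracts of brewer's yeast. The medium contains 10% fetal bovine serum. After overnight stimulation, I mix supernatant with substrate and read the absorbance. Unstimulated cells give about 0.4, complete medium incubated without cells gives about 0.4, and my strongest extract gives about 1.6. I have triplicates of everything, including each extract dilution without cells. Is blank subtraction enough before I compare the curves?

Absorbance in this assay adds together whatever the cells secrete and whatever the medium contributes. Your medium alone reads the same as your unstimulated cells, so the cells add no detectable baseline, and subtraction is appropriate.

The answer would change if unstimulated cells stood well above both the medium and the parental line. With abundant FcRγ, dectin-2 can respond to glycans already in the culture, so the supposed blank includes a real binding response. People test for that with roughly two days of growth in 25 mM mannose versus galactose. Your background appears in wells with no receptor or cells at all, so that experiment is unnecessary.

Average the cell-free triplicates for each extract dilution and subtract that value from the matching wells with cells. This also corrects for any color or turbidity in the extracts. Check that the readings lie in the assay's linear range, then fit and compare your dose-response curves normally. Serum often carries its own alkaline phosphatase, so heat-inactivated serum may lower the blank next time if you are not already using it.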